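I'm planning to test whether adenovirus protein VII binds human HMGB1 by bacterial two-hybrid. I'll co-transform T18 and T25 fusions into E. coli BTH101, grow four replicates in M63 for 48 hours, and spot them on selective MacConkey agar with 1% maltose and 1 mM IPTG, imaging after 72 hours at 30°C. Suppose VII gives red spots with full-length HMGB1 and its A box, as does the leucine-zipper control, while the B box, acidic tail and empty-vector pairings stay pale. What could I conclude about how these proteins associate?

The pale B box pairing is especially informative. Protein VII and HMGB1 both bind DNA, so one might wonder whether the bacterial chromosome simply brings T18 and T25 together. But the B box also binds DNA with little sequence specificity, so, provided that fusion is expressed, general DNA binding should turn those spots red too. The cyclase fragments also need to be held very close together, which proteins scattered over millions of base pairs would do inefficiently. DNA bridging is therefore an unlikely explanation for your pattern.

Red spots mean that cyclase activity has been restored, producing cAMP and allowing maltose fermentation. The zipper shows that the assay works, and the empty vectors show that the signal needs both partners.

You could conclude that VII interacts with HMGB1 and that the A box is sufficient, with no detectable interaction from the B box or acidic tail alone. Since this happens in E. coli, it needs no other human or viral protein, or any eukaryote-specific modification, and it is most likely direct.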